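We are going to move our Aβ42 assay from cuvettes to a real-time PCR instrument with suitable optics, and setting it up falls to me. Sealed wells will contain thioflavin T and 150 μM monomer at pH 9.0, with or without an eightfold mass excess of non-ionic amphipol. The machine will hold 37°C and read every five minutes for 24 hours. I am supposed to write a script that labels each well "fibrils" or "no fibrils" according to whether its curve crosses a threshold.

The negative label is the one I can't automate. This peptide and polymer combination forms abundant fibrils with only a slight fluorescence rise. Reading it every five minutes on a different machine still leaves me relying on the same dye, and a smooth, low curve won't show that fibrils are absent.

I'll have the script mark low amphipol wells as "needs imaging". At 24 hours I'll recover those samples and a polymer-free control, dilute to 15 μM, and give 5 μL a minute on a glow-discharged carbon grid. After a minute in 0.75% uranyl formate, they go to the electron microscope, where I'll compare several fields each.

I also won't output percentage inhibition from curve height. It remains open whether the polymer hides fibrils from the dye or reduces their mass, and that number would need aggregated peptide measured without dye.

For additive-free wells, fluorescence agrees with microscopy, so the threshold can stay. For dim amphipol wells, I'll enter the label from the images.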